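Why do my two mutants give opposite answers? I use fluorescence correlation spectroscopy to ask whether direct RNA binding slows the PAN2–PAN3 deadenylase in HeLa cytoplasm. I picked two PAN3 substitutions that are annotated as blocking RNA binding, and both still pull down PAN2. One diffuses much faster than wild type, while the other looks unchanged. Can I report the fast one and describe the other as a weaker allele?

You cannot interpret either one yet. Free diffusion depends only weakly on mass, so large changes usually reflect contacts with slow partners. Your fast mutant could bind PAN2 perfectly well while losing its grip on poly(A)-binding protein, which sits on bulky messenger RNA particles. Your unchanged mutant might still bind RNA, whatever its annotation says.

Start by measuring RNA binding directly for both constructs alongside wild type, and test a function that depends on that binding. Next, isolate the complexes through tagged PAN2 and blot for PAN3 and endogenous poly(A)-binding protein. Divide the partner signal by the amount of complex recovered, and repeat with independent lysates. Include an RNase-treated sample, because RNA can bridge proteins. Then compare diffusion cell by cell, using mutants that lose RNA binding but keep the protein contact.

If the unchanged mutant passes those tests, direct RNA binding probably contributes little to bulk mobility, and you should suspect a second defect in the fast one. If it still binds RNA, replace it with an independent substitution.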